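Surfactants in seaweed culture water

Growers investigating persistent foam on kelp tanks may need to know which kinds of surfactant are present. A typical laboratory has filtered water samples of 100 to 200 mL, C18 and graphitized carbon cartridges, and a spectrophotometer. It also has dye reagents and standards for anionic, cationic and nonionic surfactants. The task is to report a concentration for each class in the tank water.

Keep the two cartridge extracts apart until they have been measured. C18 favors anionics, carbon favors cationics, and both recover nonionics. Pooling undoes this separation. Even a small proportion of anionics depresses the cationic reading, and a severalfold excess can abolish it. Cationics, meanwhile, can make cobalt thiocyanate readings of nonionics several times too high when in large excess.

1. Pass a measured sample through C18. Collect the flow-through and then load it onto carbon.
2. Elute each cartridge into its own vial with 8 mL of acetonitrile.
3. Dry under nitrogen and redissolve each residue in about 4 mL of ultrapure water, recording the volume.
4. From each extract, assay 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics, adapting these volumes to your calibration. All six assays are needed because separation is incomplete. Run procedural blanks for each cartridge. For anionics, ethyl violet with sodium sulfate tolerates the other classes, whereas methylene blue needs its own check.
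5. Calculate C = D × (A − A_blank)/m, where A is absorbance, m is the calibration slope and D is any dilution beyond that of the standards.
6. For each class, report (C₁V₁ + C₂V₂)/V_sample, where V₁ and V₂ are the redissolved volumes.
7. Spike a replicate of each extract with cationic standard. Poor recovery suggests masking, so a nondetect does not establish absence. Distrust nonionic values wherever the same extract contains comparable amounts of cationics.
8. Carry a mixed standard in salt water through every step and report its recoveries.

Expect to recover most anionics but perhaps under half of the cationics, whose results are probably underestimates. These expectations rest on few model compounds and must not serve as correction factors. If you use larger samples, check for breakthrough.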